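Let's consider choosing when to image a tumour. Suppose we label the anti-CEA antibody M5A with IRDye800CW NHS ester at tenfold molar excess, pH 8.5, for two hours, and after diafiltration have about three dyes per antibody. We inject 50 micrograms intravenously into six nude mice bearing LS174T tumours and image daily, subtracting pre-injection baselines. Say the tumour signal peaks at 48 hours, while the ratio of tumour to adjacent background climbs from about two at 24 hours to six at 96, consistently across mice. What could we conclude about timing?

The two measurements peak at different times for an understandable reason. Intact IgG enters tumours slowly and circulates for days. Antibody bound to CEA is retained while blood and normal tissue clear, so contrast can keep improving after the tumour signal starts to fall.

One concern is that NHS ester labelling could modify lysines near the binding sites, leaving an antibody that accumulates only through leaky tumour vessels. For that to explain the result, most molecules would have to lose binding in both arms. About three dyes spread among the many accessible lysines of an IgG make this unlikely, and a ratio rising steadily to six fits antigen retention better than passive accumulation, which usually gives more modest contrast. A labelled isotype control would quantify the passive share, but would not alter which time gave the best contrast.

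Another concern is that IRDye800CW at this loading can speed clearance and increase liver uptake. That may shift the curve relative to unlabelled M5A, but the conjugate is the agent being imaged, so its kinetics are the relevant ones. The 48-hour peak also shows that it persisted long enough to accumulate.

For this conjugate, dose and model, imaging at about 48 hours gives the brightest tumour, while 96 hours gives the best contrast over the period described. For delineating the tumour, 96 hours is the better choice, provided the signal remains comfortably above instrument noise. Because the ratio was still rising, its maximum may come later, and locating it would require further time points.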